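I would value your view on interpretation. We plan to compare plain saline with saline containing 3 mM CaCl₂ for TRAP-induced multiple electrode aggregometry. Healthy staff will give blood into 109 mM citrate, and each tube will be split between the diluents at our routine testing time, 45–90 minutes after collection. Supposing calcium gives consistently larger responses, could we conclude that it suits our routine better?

You are ranking two options under one schedule, which can mislead if the order changes with conditions. RNA-making enzymes that prefer mild acidity, for instance, look feeble in the standard enzyme's alkaline buffer.

For that to catch you out, your comparison and your real work would have to fall on different sides of a reversal. There appears to be one in citrated blood: at five minutes, the TRAP response with calcium is about 30% depressed, for unknown reasons, while the saline response is full.

Your blood, however, rests at least 45 minutes in both the comparison and the routine. That lies within the 30–120 minute window where calcium helps. So yes, draw that conclusion. Use 154 mM NaCl with 3 mM CaCl₂, mixed equally with blood, and keep your schedule.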